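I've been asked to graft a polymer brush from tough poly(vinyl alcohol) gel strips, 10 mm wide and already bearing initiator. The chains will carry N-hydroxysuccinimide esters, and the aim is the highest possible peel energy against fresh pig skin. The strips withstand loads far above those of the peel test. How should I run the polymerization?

Most people would worry about the backing tearing first, but these strips have strength to spare.

My inclination is to grow as much as possible, which is how one overshoots an optimum. That requires extra growth to harm the property wanted. It does in antifibrotic coatings, where micrometre zwitterionic brushes can worsen encapsulation despite perfect wetting, probably through roughness, and smooth ten-unit chains do better.

My goal, however, is adhesion through reactive esters, and there the preference reverses. Micrometre brushes grip tissue roughly ten times as well as nanometre ones, probably because long chains dissipate more energy as they break.

So I'll grow them long. I'll leave out sacrificial initiator, degas thoroughly, and let the layer reach micrometre thickness. Then I'll wash the strips, press them onto the skin and measure peel energy in the ordinary way.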